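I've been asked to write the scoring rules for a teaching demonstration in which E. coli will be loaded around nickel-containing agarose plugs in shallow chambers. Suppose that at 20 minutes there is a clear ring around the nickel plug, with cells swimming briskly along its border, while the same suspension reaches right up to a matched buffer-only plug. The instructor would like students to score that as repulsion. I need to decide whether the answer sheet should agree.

When would I distrust an empty ring? I would if the cells were non-swimmers. E. coli ∆fliC is absent beside an agarose plug at 20 minutes in shallow chambers, without that meaning it has been repelled. Such a gap can serve neither as a response nor as a baseline.

That doesn't describe this demonstration. These cells are still swimming at the border of the ring, so the nickel hasn't simply stopped them. The same suspension also reaches the buffer plug, which tells me that these swimmers can get to a gel edge made and loaded this way, and that we can see them when they do. The only difference between the chambers is nickel, a known repellent of E. coli. Whatever keeps non-swimmers from a plug, the swimming control I would want is already in the design.

The instructor's reading is right, and no extra strain is needed. I'll have students measure the ring from the gel edge, show the buffer image beside it, and score it as repulsion.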